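## One drop does not mean one aggregate

In serum-free N2B27, a hanging drop of mouse embryonic stem cells forms several aggregates of unequal size within two days. If you assume one aggregate per drop, you underestimate their number and overestimate their size and uniformity.

Round-bottomed 96-well plates give one aggregate per well in N2B27, so they are your best bet when number or size matters. This is not a like-for-like comparison with drops, because seeding number and variation between runs could contribute alongside the vessel. Wells are therefore workable, but not proven better. Equal seeding should give similar sizes, but measure diameters before calling them uniform.

## Why it happens

Drops with serum and LIF do give one aggregate each, so the usual assumption is right there. Which difference between the media matters is unknown. In wells, confinement and cell movement likely gather the cells together, although passive settling and adhesion may be enough.

## Setting up wells

Seed a counted suspension into non-adherent, round-bottomed wells, and keep the resulting aggregates separate so they cannot fuse.

For elongation, use a few hundred cells per well, because large aggregates become disorganised or form multiple outgrowths. The exact optimum is uncertain, so start near 300 and adjust within 200–800. Apply the Wnt agonist CHIR99021 from 48 to 72 hours, which gives more reproducible morphology than a day earlier or later.

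## If you need drops

Anyone relying on N2B27 drops should photograph about ten intact drops at 48 hours, then count and measure the aggregates. If each holds one, carry on, but if they hold several, first try planning around the mean count per drop, k.

Expected yield is drops × k × fraction recovered. Average starting cells per aggregate are at most the cells per drop divided by k. For equal spheres, diameter scales as k^(-1/3), so four aggregates each have about 63% of a single aggregate's diameter, though real ones are unequal.

Set your debris cutoff to keep small aggregates, since discarding them inflates size and apparent uniformity. Report counts per drop and the full size distribution. A pooled count far below your prediction suggests loss, fusion or an excessive cutoff.

## How far it holds

Mouse embryonic stem cells form multiple aggregates in N2B27 drops set up for aggregates of roughly 800–1,000 cells. The effect could vary with cell line, N2B27 preparation or drop shape. Check before relying on one aggregate per drop with other cell types, seeding numbers or serum-free media.

By default, for single, elongating aggregates in N2B27, seed about 300 cells per round-bottomed well and apply CHIR99021 from 48 to 72 hours.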